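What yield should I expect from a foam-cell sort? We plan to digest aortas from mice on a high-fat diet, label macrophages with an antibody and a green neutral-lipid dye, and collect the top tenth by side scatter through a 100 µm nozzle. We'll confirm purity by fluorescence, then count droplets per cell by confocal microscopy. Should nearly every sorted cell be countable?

Best answer: I wouldn't assume so. You're selecting the outer edge of a signal that doesn't distinguish orderly contents from disrupted ones, then verifying with a label that either could carry. That combination can enrich unusable cells while reporting success.

It happens with hypertrophied stellate cells from fatty, fibrotic mouse liver. Their droplets fluoresce green, but the cells with the most side scatter largely arrive opaque and uniformly bright, perhaps injured by sorting. Nobody can give you a foam-cell figure from that, as the remedy is untested in other lipid-rich cells. If yours behave similarly, though, purity will overstate your countable yield.

For stellate cells, the answer is a scatter ceiling and collection of the medium band, of which only about half is intact. Find out whether you need the same. Put side scatter on a linear scale, preferably from a 561 nm laser, and sort small medium and high samples. Classify 100–200 cells from each as intact, opaque or non-fluorescent. If opaque cells dominate the high sample, set a ceiling beneath it and base your yield on the medium sample's intact fraction.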